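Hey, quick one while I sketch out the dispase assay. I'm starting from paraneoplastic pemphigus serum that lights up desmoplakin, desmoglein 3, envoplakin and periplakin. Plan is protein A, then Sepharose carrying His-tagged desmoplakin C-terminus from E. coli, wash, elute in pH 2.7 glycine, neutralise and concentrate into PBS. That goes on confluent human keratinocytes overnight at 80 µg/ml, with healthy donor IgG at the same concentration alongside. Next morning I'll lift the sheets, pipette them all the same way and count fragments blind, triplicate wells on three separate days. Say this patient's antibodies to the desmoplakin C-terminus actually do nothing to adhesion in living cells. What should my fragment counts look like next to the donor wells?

Suppose the patient wells fragmented, the donor sheets held, and desmoplakin antibodies were wrongly blamed. The step that donor IgG cannot check is the affinity column, where something else might have entered the eluate.

The obvious candidate is anti-desmoglein 3. Its extracellular target is unrelated to the desmoplakin C-terminus, so it should persist only as background IgG that survives washing. As a rough estimate, if 10% of the eluate were background and 1% of that recognised desmoglein 3, the cells would receive 0.08 µg/ml. Fragmentation generally takes around a microgram per millilitre or more of potent specific antibody, or hundreds of micrograms per millilitre of whole patient IgG. Even this generous carry-over falls about tenfold short, so it would take a badly failed wash to matter.

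Antibodies that cross-react with envoplakin and periplakin could be enriched, because plakins share related C-terminal sequences. However, these are still desmoplakin-binding antibodies, already covered by the assumption of no effect. Endotoxin from the E. coli protein could also enter only the patient preparation, but washing reduces it, and keratinocytes are unlikely to lose cohesion overnight from residual amounts.

The fragment counts should therefore look like those of the donor wells, with sheets staying intact or breaking into a few pieces, and any difference lying within the usual well-to-well and day-to-day scatter. A large, reproducible excess would be unexpected from inert antibodies, and a desmoglein 3 ELISA on the eluate would readily check the unlikely carry-over explanation.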